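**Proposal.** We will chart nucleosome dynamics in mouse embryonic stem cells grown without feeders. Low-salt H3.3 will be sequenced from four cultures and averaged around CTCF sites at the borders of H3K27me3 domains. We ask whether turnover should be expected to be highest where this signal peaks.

**Review.** A snapshot is being asked to supply a speed. What sits in a compartment depends on movement both ways, so snapshots can invert rankings. Chilled mouse macrophages with less surface fat transporter can absorb more fat when warm, possibly by mobilising an internal reserve. Your snapshot is H3.3, and if it stays unusually long at borders, you would call quiet chromatin dynamic.

There is a precedent, though its mechanism is unproven. In fly cells, H3.3 tracks turnover genome-wide and at GAGA factor sites, yet peaks at dCTCF-bound H3K27me3 boundaries where metabolic labelling shows locally reduced turnover. Mouse cells may differ, so I would promise neither direction. Add labelling of new histones and a nucleosome density map, analyse border and non-border CTCF sites separately, and let the occupancy-adjusted labelling decide.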